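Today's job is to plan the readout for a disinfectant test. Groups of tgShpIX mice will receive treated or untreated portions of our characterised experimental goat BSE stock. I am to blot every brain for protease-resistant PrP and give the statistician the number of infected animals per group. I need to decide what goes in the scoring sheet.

I should expect some 21K brains among the 19K ones, since goat BSE gives both in this line. That would matter if I were identifying an unknown isolate, when I would need transmission efficiencies in ARQ, VRQ and bovine PrP mice alongside the blots.

Here the stock is already identified, and I am only counting infections. Either band size shows that a mouse is infected, so extra lines would add nothing to that count. I will run the usual controls, mark each brain positive or negative, and hand over the totals.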